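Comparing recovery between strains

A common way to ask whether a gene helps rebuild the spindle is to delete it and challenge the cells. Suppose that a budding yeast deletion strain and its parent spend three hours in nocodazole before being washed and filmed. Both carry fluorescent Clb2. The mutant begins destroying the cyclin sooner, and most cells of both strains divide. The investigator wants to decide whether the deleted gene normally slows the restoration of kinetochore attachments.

Score Mad2 localization at the moment Clb2 starts to fall in each cell before comparing the strains. Cyclin destruction establishes only that APC/C is active. Even in wild type, expect that half or more of complete degraders may be slipping past an unsatisfied checkpoint after washout. An earlier decline could therefore mean faster attachment or easier escape, and division occurs either way.

Record Mad2-GFP alongside Clb2-mCherry from G1 onward, using roughly eleven GFP sections at 0.3 µm spacing. After deconvolution, maximum projection and Laplacian-of-Gaussian filtering, take the brightest value in each cell. A value exceeding 1.1 times the G1 maximum at degradation onset indicates slippage. Confirm that modest changes to this cutoff preserve the conclusion. Keep separate counts of arrested cells and those losing under half their Clb2 within 90 minutes.

Then compare both the slipping fraction and the timing of Mad2 clearance. Earlier clearance ahead of degradation is consistent with faster attachment, although Mad2 is only a proxy. More exits with a persisting focus point instead to a less stable arrest.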